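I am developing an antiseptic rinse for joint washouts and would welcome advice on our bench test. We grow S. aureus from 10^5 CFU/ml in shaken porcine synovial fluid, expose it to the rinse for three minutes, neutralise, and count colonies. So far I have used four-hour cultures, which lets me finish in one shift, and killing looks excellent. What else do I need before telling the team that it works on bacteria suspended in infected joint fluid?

Find out what size of aggregate you have been treating. S. aureus gathers into progressively larger clusters in synovial fluid, so four-hour cultures may contain only small ones. A surgeon may encounter microscopic aggregates or visible clumps, and a brief rinse might perform differently against each.

As a guide, cultures at 37°C and 200 rpm take around six hours to reach 5–30 µm and around nine to clump visibly. Experience elsewhere is mixed, and porcine fluid may behave differently, so verify this in your own tubes. Inspect them hourly, stain samples with SYTO 9, and measure each cluster's widest span on a confocal microscope.

Use that time course to schedule two exposures. Run the first when most cells are in 5–30 µm clusters and none are visible by eye, and the second once clumps show. Let size alone decide readiness, however good or poor the killing.

Keep your contact time and neutralisation. Disperse both pretreatment and treated samples with sonication and proteinase K, since clusters undercount on plates. Give your team a log reduction for each size.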